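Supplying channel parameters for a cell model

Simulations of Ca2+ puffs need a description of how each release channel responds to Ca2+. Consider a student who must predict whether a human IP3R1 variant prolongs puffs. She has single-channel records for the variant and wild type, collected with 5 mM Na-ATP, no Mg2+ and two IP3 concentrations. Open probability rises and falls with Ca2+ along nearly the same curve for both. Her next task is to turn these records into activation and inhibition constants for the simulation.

The constants should wait until both channels have been recorded at lower ATP. Free ATP tunes the receptor's Ca2+ sensitivity with an EC50 near 150 µM. Most cellular ATP is bound to Mg2+, so a Mg-free 5 mM solution is both saturating and unphysiological. It can conceal an inhibition defect entirely, and a second IP3 concentration offers no protection. A model given matching constants will predict matching puffs, whatever the variant does in cells.

1. Record both genotypes with 100 µM Na-ATP and 1 µM IP3, without Mg2+. Expect a peak of similar height, displaced toward higher Ca2+.
2. Buffer Ca2+ with a suitable chelator, since this little ATP buffers it poorly. Recalculate and measure free Ca2+ for every ATP level.
3. Begin with 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Find where wild-type activity declines, going higher if needed, and place most replicates there.
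4. Retain 5 mM ATP as a second condition to test ATP dependence. Confirm any difference at 10 µM IP3, and verify that the variant stays closed without IP3.
5. Fit each limb separately to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), where Po is open probability, A1 and A2 are asymptotes, K is the midpoint and p is the slope. A raised falling limb with an unchanged rising limb indicates selectively weakened inhibition.
6. Base the simulation on the low-ATP fits. Check its predictions in cells with matched receptor expression, looking for slower puff decay, spontaneous puffs and greater agonist sensitivity. If only the cells show a difference, reexamine the pipette solution.

Evidence for this masking is limited to one site in human type 1 homotetramers, and its mechanism is unknown. Recording at both ATP levels shows whether it applies to the variant being modeled.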